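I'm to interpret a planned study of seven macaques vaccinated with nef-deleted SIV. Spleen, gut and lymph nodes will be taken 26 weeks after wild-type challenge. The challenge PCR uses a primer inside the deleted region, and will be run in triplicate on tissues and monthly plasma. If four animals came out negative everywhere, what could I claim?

Most people would worry about confusing the two strains, but the primer's position takes care of that. I'm more concerned by the half year between exposure and inspection, because recovery can wipe out an early difference. Genes initially held down by a translation inhibitor can later reach normal expression, probably through stress responses and lost repression, and so get classed as unaffected. An animal that subdued its infection could equally pass for one never infected. I could claim only that challenge virus was undetected.

Such animals can still carry traces of Nef, the protein deleted from the vaccine. I'll request lymph node T cell assays with Nef peptides that the vaccine cannot encode, and blinded spleen staining for wild-type Nef. Any of the four with reproducible traces would be a probable controlled or cleared infection, tabulated apart from the overt cases and from those showing nothing.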